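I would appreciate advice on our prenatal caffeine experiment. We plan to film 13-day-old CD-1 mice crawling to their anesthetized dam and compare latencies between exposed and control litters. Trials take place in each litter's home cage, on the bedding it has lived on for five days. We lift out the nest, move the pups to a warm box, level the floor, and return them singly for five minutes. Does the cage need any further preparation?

You can run it as planned. Pups of this age are liable to freeze when placed on wholly clean bedding, even with the dam present, and that is when you would add 30 cc of soiled home bedding per 100 cc of clean. Your pups are walking on their own five-day-old bedding, so the familiar smell is already everywhere and there is nothing to add.

Keep the dam warm and in a fixed position, level the floor again between pups, and time each approach from the same starting mark.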